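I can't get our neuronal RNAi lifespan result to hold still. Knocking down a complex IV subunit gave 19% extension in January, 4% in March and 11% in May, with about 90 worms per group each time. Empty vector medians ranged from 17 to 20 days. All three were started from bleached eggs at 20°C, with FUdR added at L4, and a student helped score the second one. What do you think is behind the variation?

Most likely it's ordinary sampling and plate variation around a real extension of roughly 11%. With 90 worms per group, each estimate has a standard error of about 3 to 5 percentage points before plate effects, so 4% and 19% are both plausible. Control medians of 17 to 20 days are normal too.

I'd check these in order:

1. Noise may explain everything. Compare means, since a one-day shift in the median is 5 to 6%, and fit all three runs in a Cox model stratified by experiment. Plot each plate to see whether one drives a result.
2. Knockdown strength may have drifted, and mitochondrial RNAi is dose sensitive. Compare plate ages and IPTG batches, then standardize on freshly streaked, sequence-verified bacteria and 1 mM IPTG plates under two weeks old.
3. Scoring may have differed in March, though one run is little evidence against the student. Compare censoring by scorer and have both of you score the same coded plates.

If the records show nothing, run one more blinded experiment with about 150 worms per group across five plates. Include wild type on the same clone, where small, slow worms give an early check that the plates work. Report every run with the pooled estimate, and expect an effect this size to miss significance occasionally.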